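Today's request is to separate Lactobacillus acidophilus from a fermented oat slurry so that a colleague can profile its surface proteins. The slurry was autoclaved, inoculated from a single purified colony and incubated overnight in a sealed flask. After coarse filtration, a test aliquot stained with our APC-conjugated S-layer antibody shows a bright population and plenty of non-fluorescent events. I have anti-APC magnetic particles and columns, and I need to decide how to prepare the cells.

A hasty reading would count those dark events as other species and lead me to add a digestion that could damage the very proteins we want. In mixed communities, neighbours can cling to the target and follow it through the column despite a specific antibody. That is when I would use 0.25% trypsin-EDTA for 15 minutes at 37 °C after bead binding. But this slurry was sterilised and received one strain, so there is no second species to release. The dark events should be mostly oat particles, perhaps with some poorly stained cells. Ordinary magnetic capture suits the job.

1. I will incubate the filtered cells with the APC antibody at room temperature for 15 minutes and wash them at 13,000 × g for 5 minutes.
2. I will resuspend them in 100 µL PBS containing 2 mM EDTA and 3% heat-inactivated fetal bovine serum, mix in 10 µL anti-APC particles and allow 15 minutes at 4 °C for binding.
3. I will wash at the same speed and resuspend in separation buffer.
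4. I will load the suspension directly onto a conditioned column in the magnet, collect what runs through and give the column three buffer washes.
5. I will lift the column out of the magnet and elute with 500 µL buffer.
6. I will wash the cells in protein-free buffer so that serum proteins do not crowd the analysis.

To judge recovery, I will run the eluate and flow-through on the cytometer, using a stained broth culture to place the gates. A look under the microscope will show whether the label outlines the cells and how much oat material remains. If the bright cells are in the eluate and most debris has passed through, I can hand the preparation over.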